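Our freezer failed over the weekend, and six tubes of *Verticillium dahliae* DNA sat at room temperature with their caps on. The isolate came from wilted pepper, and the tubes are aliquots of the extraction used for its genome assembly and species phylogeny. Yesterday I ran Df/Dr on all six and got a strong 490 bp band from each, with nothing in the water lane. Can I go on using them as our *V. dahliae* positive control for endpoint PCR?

Check that each tube gives its clear band at the dilution you normally use, because the only thing the thaw put in doubt is whether the DNA still amplifies. If yesterday's run used that dilution, you already have your answer.

I would ask for more if you were naming a new pepper isolate. Df/Dr can give that same band from *Gibellulopsis nigrescens*, a lookalike that also occurs on pepper, and from *V. isaacii* and *V. longisporum* A1/D1. An unknown culture needs its ITS sequenced and placed among trusted references. Your tubes, though, contain the very extraction that was sequenced and placed in a phylogeny. Warming cannot change its species, so there is nothing to gain from sequencing it again.

Log the thaw, file the gel image and move the tubes to a working freezer with their present labels. Keep including a no-template control, and replace any aliquot whose band weakens. You can continue using them as *V. dahliae* positive controls to show that the reaction has worked.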